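RNA interference is meant to reveal what a fly gene does by silencing it, and somatic CRISPR is often used as confirmation. Both can yield sick adults even when flies inheriting a complete loss of the gene are healthy. Sickness has so many causes that separate artifacts possibly look alike.

Near-infrared probes are meant to follow oxygen in working muscle. Readings at short and long detector spacings can match, yet both probably understate the fall, because both include overlying fat. In each case the check is exposed to the same weakness as the first measurement, so agreement gives false assurance.

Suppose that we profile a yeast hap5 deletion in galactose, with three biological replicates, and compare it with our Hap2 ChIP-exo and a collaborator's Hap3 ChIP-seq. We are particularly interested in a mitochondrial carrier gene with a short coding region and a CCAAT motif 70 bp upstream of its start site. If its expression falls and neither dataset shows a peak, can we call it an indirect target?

Although they come from different laboratories, both datasets depend on crosslinking and antibodies, much as both light paths cross fat. And just as a sick fly has several explanations, a blank track can mean either no binding or no recovery. ChIP misses about one occupied Hap2/3/5 site in three, especially near start sites, possibly through obstruction by initiation machinery. Our motif lies in that zone, so we could be dismissing a direct target. A second dataset often recovers missed sites, but its silence cannot exclude binding. Proceed as follows.

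1. Record the gene as possibly direct, with binding unconfirmed, since short motifs also occur by chance.
2. Obtain deep, replicated maps of pyrimidine dimers from UV-irradiated cells and naked DNA, normalised by total dipyrimidine reads.
3. Compare enhanced and suppressed damage on both strands of the motif with the pattern at known sites, and require any footprint to vanish in the deletion.
4. Mutate the motif and measure expression before claiming that the site regulates the gene, or dismissing it for lack of a footprint.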